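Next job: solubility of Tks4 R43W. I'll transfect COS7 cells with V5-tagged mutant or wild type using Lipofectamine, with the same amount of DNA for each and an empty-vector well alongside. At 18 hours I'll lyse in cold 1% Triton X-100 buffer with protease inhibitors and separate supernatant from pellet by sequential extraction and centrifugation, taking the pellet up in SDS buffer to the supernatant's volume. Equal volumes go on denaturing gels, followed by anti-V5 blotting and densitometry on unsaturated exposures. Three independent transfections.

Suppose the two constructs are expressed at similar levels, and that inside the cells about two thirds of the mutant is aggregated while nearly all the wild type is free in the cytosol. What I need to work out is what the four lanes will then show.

Cold 1% Triton dissolves the plasma membrane and releases free cytosolic protein, while aggregates generally survive it and sediment with the nuclei and cytoskeleton. SDS then brings the pelleted material into solution for the gel. Because the pellet is made up to the supernatant's volume and I load equal volumes, each pair of lanes represents the same number of cells, and band intensities can be compared directly.

Could soluble protein end up in the pellet through incomplete lysis, trapped liquid or precipitation? To imitate this result, that would have to affect most of the mutant while sparing wild type handled identically at a similar expression level. COS7 cells lyse readily in this buffer, and a few microlitres left from roughly a hundred or more would carry over only a few percent. Any general carry-over would also show in the wild-type pellet. It might add a faint band to both pellets, but it cannot create a difference this large.

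For each transfection I'll calculate the insoluble fraction as pellet divided by pellet plus supernatant, which also cancels modest differences in transfection efficiency. The empty-vector sample should have no specific V5 band.

The four lanes should show full-length Tks4 at roughly 120 kDa, with the mutant at the same position as wild type, since the gel is denaturing. The wild-type supernatant will have a strong band holding nearly all of its signal, and the wild-type pellet will be faint or blank. The R43W supernatant will have about a third of the intensity of the wild-type supernatant. The R43W pellet will be about twice as strong as its own supernatant. Summed signals will be similar for the two constructs, with about 65 to 70% of the mutant in the pellet against a few percent of wild type.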